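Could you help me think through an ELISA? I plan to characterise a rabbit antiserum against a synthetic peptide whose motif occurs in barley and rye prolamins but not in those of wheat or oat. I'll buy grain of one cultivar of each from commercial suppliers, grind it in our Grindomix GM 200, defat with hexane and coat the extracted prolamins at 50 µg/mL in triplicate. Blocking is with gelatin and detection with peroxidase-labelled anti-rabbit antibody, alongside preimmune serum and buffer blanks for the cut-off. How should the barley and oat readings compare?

I start with what reaches the wells. At 50 µg/mL the prolamins should roughly saturate the plastic, so the readings will mostly reflect how much of each coat carries something the antiserum recognises. Barley hordeins carry the motif, and oat avenins don't.

Could the oat contain barley anyway? Commercial oats often pick up other cereals, and a shared mill can carry flour over. But you're buying named cultivars as grain, so foreign kernels can be picked out, and the Grindomix bowl and blade can be washed. As a rough estimate, 10 mg of residue in 100 g of oats is 0.01%. That trace must compete with abundant avenin for the surface, with no capture antibody to enrich it. I'd expect a substantial false signal to need something nearer the percent level at a sensible serum dilution, which is unlikely with inspected grain and a clean mill.

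I also wonder about partial matches. Avenins have glutamine- and proline-rich repeats, and a polyclonal serum can recognise pieces of a peptide even when the whole motif is absent. Preimmune serum wouldn't account for that binding. It could lift oat above a tight cut-off, but to rival barley, a major share of the antibodies would have to bind those pieces well. Avenin repeats are comparatively short, so I think that's unlikely. Wheat, with its closer resemblance to barley and rye, is the likelier place to see it.

So I expect barley to read strongly positive and oat much lower, at or near the preimmune background. I'd inspect the kernels, grind the oat first and titrate the serum so that barley stays on scale. If oat does read clearly positive, a fresh extract from hand-picked, separately ground kernels should lose the signal if it came from contamination, and keep it if it is true cross-reaction.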